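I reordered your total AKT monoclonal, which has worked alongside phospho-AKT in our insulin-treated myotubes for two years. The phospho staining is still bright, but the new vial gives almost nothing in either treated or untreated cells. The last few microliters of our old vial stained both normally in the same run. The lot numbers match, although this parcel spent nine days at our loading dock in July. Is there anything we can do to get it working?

Probably not. The likeliest explanation is that nine days of July heat damaged the antibody, and that cannot be reversed. The old vial from the same lot worked in the same run, which clears your cells, secondary and protocol, so the practical fix is a replacement.

Send us the order and lot numbers, the delivery dates and your side-by-side images, and ask whether it can be replaced under warranty. Have the next parcel sent early in the week to a named person, with tracking alerts.

If you have spare myotubes, one more run will tell you whether the vial is usable in the meantime:

- Check its volume and appearance. Cloudiness or precipitate supports heat damage, although a clear solution can also be inactive.
- Mix gently, spin at about 12,000 g for 5 minutes, and make a fresh dilution from the supernatant. This also rules out a one-off pipetting error.
- Try your usual concentration alongside two and five times that, overnight at 4 °C, with a no-primary control.

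Normal staining at the usual concentration would point to a dilution slip. If the right pattern returns only at higher concentrations, some activity remains, which is adequate for a qualitative look but not for phospho-to-total ratios that you will compare with earlier data. If it is still blank at five times, stop there.

Your experiments need not wait. You can keep PFA-fixed myotubes in PBS at 4 °C for a week or so, though phospho signal may fade, so store and stain all conditions together. You could also stain phospho-AKT now, normalize to the untreated controls, and freeze parallel lysates to check total AKT by western later.

Save any trace of the old vial as the reference for the replacement, and store the new one at the datasheet temperature as soon as it arrives.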